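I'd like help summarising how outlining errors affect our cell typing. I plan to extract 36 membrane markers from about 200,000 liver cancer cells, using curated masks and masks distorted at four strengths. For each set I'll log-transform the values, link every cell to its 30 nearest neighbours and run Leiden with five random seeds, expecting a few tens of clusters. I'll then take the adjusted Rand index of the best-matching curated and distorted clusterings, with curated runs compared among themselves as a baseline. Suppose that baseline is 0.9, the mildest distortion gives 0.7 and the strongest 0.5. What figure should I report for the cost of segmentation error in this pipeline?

The detail that stands out is your use of the best-matching pair. Five curated and five distorted runs give 25 comparisons, and their maximum will flatter the agreement, while the curated baseline offers only ten distinct pairs. For that to change your conclusion, the selection effect would have to approach the gaps you see. With curated runs agreeing at 0.9, it is probably a few hundredths as a rough estimate, against gaps of 0.2 and 0.4. Taking the best pair for the baseline too will cancel much of it, so the straightforward reading holds.

Report the cost as a fall in adjusted Rand index of about 0.2 for the mildest distortion and about 0.4 for the strongest, relative to the baseline of 0.9. Measuring from 1.0 would give 0.3 and 0.5, which would charge segmentation for disagreement that Leiden produces on identical data. Give the two intermediate strengths as well, since the cost depends on how badly the outlines are distorted. These figures are differences in agreement between partitions and do not translate into percentages of mistyped cells.

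You could write: "Best-match agreement between clusterings fell from an adjusted Rand index of 0.9 among curated-mask runs to 0.7 under the mildest distortion and 0.5 under the strongest, a loss of 0.2 to 0.4 beyond that due to random seed."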